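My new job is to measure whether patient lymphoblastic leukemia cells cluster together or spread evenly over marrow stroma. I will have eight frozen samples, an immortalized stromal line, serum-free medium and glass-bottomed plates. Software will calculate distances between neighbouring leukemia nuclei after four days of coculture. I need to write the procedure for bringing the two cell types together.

I am treating a living surface as a fixed map. If introducing one population makes the other move, positions will record the surface's collapse as well as any preference of the passengers.

The obvious procedure, adding leukemia cells in fresh serum-free medium, can do exactly that. For reasons still unknown, the stroma may open into holes and pull into mixed clumps. I would get unsegmentable fields, and could report crowding as spontaneous clustering. Stroma-only controls would stay intact and tell me nothing.

Medium conditioned by the stroma makes detachment less frequent and apparently leaves drug responses alone. Whether it leaves spacing alone needs checking. I'll grow extra stromal dishes to about 70% confluence, rinse them, and leave serum-free medium on for three days. The assay stroma will be seeded in serum-free medium the day before thawing. I'll suspend the leukemia cells in the newly collected, centrifuged supernatant and add it without removing anything, so it forms a third of each well. For several samples I'll include fresh-medium wells, compare spacing where both layers hold, and repeat cultures that detach strongly.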